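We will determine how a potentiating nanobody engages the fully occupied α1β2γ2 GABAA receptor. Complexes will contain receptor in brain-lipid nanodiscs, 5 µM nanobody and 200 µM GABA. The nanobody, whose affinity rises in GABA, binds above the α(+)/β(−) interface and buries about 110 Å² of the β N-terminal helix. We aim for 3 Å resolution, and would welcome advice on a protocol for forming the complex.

Reviewers may ask whether nanobody and GABA compete, but tighter binding in GABA shows that they favour each other. My comment concerns the route to the complex, since two components stabilise the same closed conformation and one of them has to get inside it. Cooperation at equilibrium says nothing about how quickly that can happen. Should the outside partner act first, the inside one may be left waiting for the site to reopen.

It is easy to dismiss 110 Å², yet the β subunit concerned bears a GABA pocket's loop C on its far side. Contact at the helix seems to rock the subunit and lower that loop. If you happened to premix receptor and nanobody, you could freeze a receptor holding one GABA and describe it as fully occupied, because its backbone would look right.

The proposal should say that prior exposure to this potentiator may leave the contacted subunit's pocket closed but empty, however remote the epitope and despite normally saturating GABA. Call it a prediction, as entry rates are unmeasured. Then specify preincubation with 200 µM GABA, followed by nanobody, with both durations stated. Since your aim is mechanistic, include a matched sample in the reverse order. Process each without symmetry and compare its two pockets at a single contour, set on strong GABA density at the uncontacted site, after verifying similar side-chain definition. If exclusion is operating, the contacted pocket should be closed in both maps and lack GABA density only when the nanobody went in first.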